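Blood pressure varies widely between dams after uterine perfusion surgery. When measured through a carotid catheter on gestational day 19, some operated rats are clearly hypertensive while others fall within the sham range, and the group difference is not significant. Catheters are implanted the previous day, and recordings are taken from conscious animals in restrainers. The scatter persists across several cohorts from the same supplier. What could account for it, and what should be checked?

The likeliest cause is that the clips reduce uterine perfusion by different amounts in different dams, with measurement stress adding noise. Check the sham scatter first: tight shams point to the surgery, while scattered shams point to the recording.

1. The constriction may vary. Typical silver clip gaps are 0.203 mm on the aorta above the bifurcation and 0.100 mm on each ovarian supply, placed on day 14. Check gaps with a feeler gauge, since reused clips spread, and confirm placement at necropsy. A missed ovarian clip allows compensatory flow. Keep to one surgeon and a narrow weight range, and if possible measure distal aortic flow before and after clipping. This gap is nearly occlusive at placement, so expect flow to fall by roughly 85% or more. Don't widen it to match the 40% often quoted for perfusion, since a wider clip may not produce the same hypertension.

2. Restraint and recent surgery may raise sham pressures. Habituate rats to the restrainer on at least three days, standardize analgesia, and allow 30 to 60 minutes of settling in a quiet room before averaging 30 minutes of recording. High heart rates in the high-pressure shams support this explanation.

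3. Fetal loss may differ. Dams that resorb nearly everything have little ischemic placenta left and may be normotensive, as may sick dams. Record live fetuses, resorptions, weight change and hindlimb function, since a restriction this severe can cause heavy fetal loss and occasional paraplegia.

4. Catheters may give faulty readings. Inspect the traces for damping, clear bubbles and clots, zero at heart level, and calibrate against a manometer daily.

Before operating again, plot existing pressures against fetal weight, resorption rate, heart rate, surgeon and cohort. Normotensive operated dams with normal litters suggest inadequate clipping, whereas those with growth-restricted litters suggest a measurement problem or a true difference in maternal response.

Set exclusions in advance, such as displaced clips or total resorption, and never exclude a dam for failing to become hypertensive. Include cohort in the analysis and size the study from the observed scatter: detecting 15 mmHg with an SD of 12 takes about 12 dams per group. If the scatter persists, use telemetry in a subset before changing supplier.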